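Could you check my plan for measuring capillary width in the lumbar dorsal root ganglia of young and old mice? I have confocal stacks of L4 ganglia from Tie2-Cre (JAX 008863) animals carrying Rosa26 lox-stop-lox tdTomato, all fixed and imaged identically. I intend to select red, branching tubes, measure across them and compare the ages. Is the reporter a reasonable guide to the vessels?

Yes, your plan is suitable. Reporter signal in these ganglia becomes misleading with constitutive Cdh5-Cre (JAX 033055), which recombines in nearly all lumbar dorsal root and nodose neurons while sparing sympathetic stellate neurons. That probably reflects transient Cdh5 promoter activity in the embryo. Your mice carry Tie2-Cre, which labels endothelium and spares dorsal root ganglion neurons, so you can proceed with the images you have.

1. Code the files so that you cannot tell the animals' ages.
2. Sample fields systematically from comparable regions of each ganglion.
3. Select continuous tubes, as you proposed. Skip isolated red cells, since Tie2-Cre also labels blood lineages, including macrophages.
4. Measure outer width perpendicular to each tube, away from branch points, using the same edge criterion throughout.
5. Average the widths within each mouse, and compare ages with the mouse as the unit of replication.

Report the result as capillary diameter in fixed tissue. This question calls for no additional cross or neuronal stain.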